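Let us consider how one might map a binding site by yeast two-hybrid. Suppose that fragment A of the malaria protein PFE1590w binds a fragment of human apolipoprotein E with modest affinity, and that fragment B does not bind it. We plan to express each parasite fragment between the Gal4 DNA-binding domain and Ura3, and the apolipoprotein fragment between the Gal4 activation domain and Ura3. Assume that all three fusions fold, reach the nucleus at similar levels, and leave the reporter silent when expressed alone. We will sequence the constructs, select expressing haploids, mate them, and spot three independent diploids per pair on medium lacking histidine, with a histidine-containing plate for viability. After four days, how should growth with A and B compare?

We should expect both A and B to grow without histidine, quite possibly to a similar extent, even though only A binds apolipoprotein E.

The reason emerges when we ask whether the selection tag could itself supply an interaction. For that to matter, the tag on the bait would have to bind something on the prey. Here both carry Ura3, orotidine 5'-phosphate decarboxylase, which works as a homodimer with its active sites at the subunit interface. By selecting expressing haploids for Ura3 function, we confirm that the tags can pair. In the diploid, some pairs will be bait with bait or prey with prey, but others will join bait to prey. These mixed dimers bring the two Gal4 domains together and should activate HIS3 whichever parasite fragment is present.

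Our controls would not reveal this. Each fusion is silent alone because it supplies only half of Gal4, all diploids should grow on the histidine plate, and the three replicates will simply repeat the artefact. The modest affinity of A might add some growth, but four-day spots are unlikely to resolve that reliably above the tag-driven signal.

We should therefore remove Ura3 from at least one partner, or replace it with an unrelated marker, and test each fusion against the opposite vector carrying its tag but no insert. Once those controls are negative, growth with A and none with B would locate the binding site within A.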